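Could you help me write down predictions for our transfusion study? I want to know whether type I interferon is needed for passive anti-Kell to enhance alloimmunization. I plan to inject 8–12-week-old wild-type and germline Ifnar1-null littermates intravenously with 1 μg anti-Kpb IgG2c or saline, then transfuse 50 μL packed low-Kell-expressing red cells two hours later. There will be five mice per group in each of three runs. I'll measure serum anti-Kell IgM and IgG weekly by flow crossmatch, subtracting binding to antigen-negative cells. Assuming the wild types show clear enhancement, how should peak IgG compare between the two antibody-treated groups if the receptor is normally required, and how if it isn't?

Let's start with what goes into the mouse. The injected antibody is itself anti-Kell IgG, so our crossmatch can detect it, and subtracting antigen-negative cells won't remove it. One microgram in roughly a millilitre of plasma gives at most about 1 µg/mL, falling with distribution, binding to transfused cells and clearance. It could contribute to the first bleed, but to hide a failed response it would have to rival the enhanced peak weeks later. That is unlikely, and a rising signal identifies new antibody.

Next, the antibody preparation, saline and handled red cells could carry endotoxin or damage signals that induce interferon. Anything in the cells or saline is shared across arms, so only an antibody contaminant would mimic enhancement. At a 1 µg dose of clean antibody, with fresh cells, we expect very little.

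Then we have the mice, which have lacked the receptor all their lives. Could another pathway have taken over? It would need to replace nearly the whole contribution to make a required receptor look dispensable. All type I interferons need IFNAR1, and interferon lambda acts mainly on epithelia and a limited set of immune cells, so complete rescue is unlikely. The more ordinary consequence is a lower baseline response, which our saline-treated nulls will reveal.

So we can write down the straightforward predictions. If the receptor is required, peak IgG in antibody-treated nulls will be well below that in antibody-treated wild types, and close to that in saline-treated nulls. If it isn't required, nulls will show clear enhancement, with peak IgG similar to treated wild types provided their baselines are similar. If both null groups are lower but the enhancement over saline is preserved, the receptor supports the overall response without being needed for enhancement. A smaller but persistent enhancement would indicate a partial contribution.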